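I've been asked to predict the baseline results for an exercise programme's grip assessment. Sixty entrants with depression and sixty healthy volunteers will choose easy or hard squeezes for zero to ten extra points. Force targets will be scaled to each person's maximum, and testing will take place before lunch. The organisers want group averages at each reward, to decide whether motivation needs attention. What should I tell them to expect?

Most people would worry that the patients are weaker, but individually scaled targets deal with that. I'm more concerned that each average will fold together people who may choose in different ways. Whenever one component stays fixed, it mutes whatever the others do. A plant with a virus resistance gene can yellow far less yet curl as much as ever, so its overall symptom score hardly credits the gene.

My fixed component would be entrants who take the hard squeeze regardless of points. If they cluster in the depressed group, its average could exceed the volunteers' at low reward and look ordinary at high reward. The organisers would decide that motivation is fine, even if most entrants fall short when the stakes rise.

I'll tell them that this is possible, since always-hard responders can be about three times as common in patients, but that other labs' results are mixed and we must check ours. I won't assume that a mixed model handles it, or call these people highly motivated, as the reason for their behaviour is unknown. I'll plot every participant, tabulate always-hard responders by group, and hand over the comparison at each reward both with and without them.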